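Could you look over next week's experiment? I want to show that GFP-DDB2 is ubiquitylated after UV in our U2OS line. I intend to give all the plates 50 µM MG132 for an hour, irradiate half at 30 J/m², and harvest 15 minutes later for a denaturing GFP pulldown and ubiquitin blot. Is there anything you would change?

Leave MG132 out of your main samples. An hour at that dose strongly suppresses UV-induced DDB2 ubiquitylation, so you could lose the very smear you want to show. Because labs differ in what they see, run an MG132 pair beside your vehicle pair, each with one irradiated and one unirradiated plate. Divide ubiquitin by recovered GFP-DDB2, and express everything relative to unirradiated vehicle. If the UV-dependent gain holds or grows with MG132, you may use it under those conditions. If it drops, do all your repeats without pretreatment.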